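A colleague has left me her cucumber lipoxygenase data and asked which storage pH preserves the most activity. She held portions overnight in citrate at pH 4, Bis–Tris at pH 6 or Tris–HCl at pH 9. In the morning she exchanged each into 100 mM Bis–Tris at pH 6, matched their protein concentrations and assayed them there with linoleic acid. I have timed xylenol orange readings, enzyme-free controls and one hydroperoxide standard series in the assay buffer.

I will use her single curve for all three treatments. Had the portions entered the color reagent in their storage buffers, each would need its own standards, since buffer and pH change the response even with acid in excess. But she exchanged them first, so every well received the same buffer, at the same pH, with the same product. For readings in the linear range, I just subtract the control, divide by the standard slope and fit concentration against time. The highest initial rate identifies the best of her storage conditions.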